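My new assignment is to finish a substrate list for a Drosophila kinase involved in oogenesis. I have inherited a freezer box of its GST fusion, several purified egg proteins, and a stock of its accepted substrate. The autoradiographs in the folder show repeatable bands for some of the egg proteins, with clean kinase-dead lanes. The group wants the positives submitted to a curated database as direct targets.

Submitting these bands as they stand could assign the kinase targets that only its GST preparation recognises. The accepted substrate would give me no warning, since its labelling can be normal while specificity has broadened. Nor would the dead mutant, because disabling the active site also stops any reaction the tag makes possible.

So I will thaw one batch and treat half with protease and half with buffer. After clearing protease and free GST, I will confirm on a stained gel that the released kinase is intact. A FLAG-tagged version, ideally from insect cells, will be my third form. Each gets every positive egg protein plus the accepted substrate, with equal enzyme molarity, incubation and exposure, at a dose titrated into the linear range.

My comparison is (egg protein signal − background) / (accepted substrate signal − background). Proteins whose ratio holds across forms go in as in vitro substrates. Those that drop out selectively get recorded as dependent on the tagged preparation. If the accepted substrate drops out too, I may have damaged the enzyme. Evidence on how often tags do this is thin, so I cannot guess which entries will survive.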